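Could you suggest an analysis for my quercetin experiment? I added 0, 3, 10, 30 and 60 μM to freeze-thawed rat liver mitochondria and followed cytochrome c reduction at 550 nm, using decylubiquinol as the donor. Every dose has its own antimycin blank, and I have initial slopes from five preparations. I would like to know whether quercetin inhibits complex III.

Keep your blanks visible, because quercetin is redox-active and may speed up cytochrome c reduction outside the enzyme. Even a dose-matched blank misleads if that reaction runs faster when the enzyme is blocked.

Plot the total rate T, the antimycin rate B and S = T − B against dose in identical units. Calculate changes from each preparation's vehicle, with confidence intervals across preparations. Falling T with stable B supports inhibition. Rising B with steady T suggests nonspecific electron transfer and leaves inhibition unproven. If both move, both may contribute. Check oxygen consumption before drawing conclusions about catalysis.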